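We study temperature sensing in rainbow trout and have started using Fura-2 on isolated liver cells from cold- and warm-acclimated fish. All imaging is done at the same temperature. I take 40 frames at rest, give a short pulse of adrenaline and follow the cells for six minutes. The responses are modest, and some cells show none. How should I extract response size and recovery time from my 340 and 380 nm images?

First find out whether your resting ratio is moving. Ratioing only cancels fading if both signals decay equally, and they need not. With modest responses, simply subtracting a starting value could noticeably distort recovery. I cannot predict the size or direction of this effect in trout cells, so measure it in every recording.

Make ratios from aligned, background-subtracted images and pool the cell-covered area. Fit D(t) = a·exp(−bt) to the 40 resting frames, permitting a rise or a fall, provided they contain no spontaneous activity. Use nothing after adrenaline, even if the tail looks settled, because calcium can level off above rest.

Continue that curve to the end and rescale each cell's trace by D(0)/D(t), unless the projected change is tiny beside your smallest response. Then subtract the cell's resting mean, omitting values beyond two standard deviations. The peak A at time tp gives response size, and fitting A·exp[−(t − tp)/τ] afterward gives recovery time τ.

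Your silent cells provide a useful check, as their corrected traces should remain flat for all six minutes.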